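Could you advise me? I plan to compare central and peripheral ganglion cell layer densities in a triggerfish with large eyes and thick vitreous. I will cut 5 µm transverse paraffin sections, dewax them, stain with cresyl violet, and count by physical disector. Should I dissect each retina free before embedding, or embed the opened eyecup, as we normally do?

Reply: Most people would worry about counting sliced nuclei twice, but your disector deals with that.

What caught my eye was a stain applied to tissue with a dense coating. Anything that keeps a reagent from its target makes the target seem scarce. In whole-mounts of these fish, vitreous clinging along the central meridian weakens staining, probably explaining streaks that look broken and too low beside a normal periphery.

That requires the gel to lie between the dye and the cells. You will stain after cutting, so the dye meets the exposed face of the retina, with any vitreous lying beside it on the slide. Centre and periphery are equally accessible.

Embed the eyecup as usual. Dissecting the retina free would gain you no staining and could cost you landmarks. Mark the dorsal pole, take section pairs at regular intervals from a random start, and count both regions by the same rules.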